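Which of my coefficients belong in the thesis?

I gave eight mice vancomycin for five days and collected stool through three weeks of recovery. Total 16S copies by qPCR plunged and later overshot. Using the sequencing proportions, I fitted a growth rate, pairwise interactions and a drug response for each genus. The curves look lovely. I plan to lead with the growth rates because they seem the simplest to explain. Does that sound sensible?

I would lead with the drug responses. After a crash and overshoot like yours, growth rates are the first thing to doubt.

Take your qPCR totals and compute var(total/mean(total)) across all samples. A result well below 1 is reassuring. Around 1 or higher, growth rates from a log-ratio Lotka-Volterra fit may bear no relation to those from absolute abundances. Interactions generally agree reasonably, and drug responses agree most closely. That is surprising, because load multiplies only the interaction term, but the intercept may be soaking up the omission.

The evidence for that cutoff is slim, and much larger variances are unexplored, so check directly. Multiply your smoothed proportions by the mean-scaled totals. Fit log-abundance changes per day against those abundances and dosing, and fit log-ratio changes per day against proportions and dosing. Use ridge, tuned by leaving out entire mice. Subtract the reference genus's coefficients from the absolute results, then correlate growth, interactions and drug responses separately.

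Lovely curves cannot replace this check, because composition can be predicted well with unreliable growth rates.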